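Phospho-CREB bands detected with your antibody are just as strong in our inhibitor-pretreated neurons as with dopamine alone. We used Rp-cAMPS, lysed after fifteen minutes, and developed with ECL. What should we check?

The likeliest problem is too little inhibitor inside the cells. Rp-cAMPS enters poorly and competes with cAMP, so strong dopamine stimulation can overcome it even when PKA drives the response. First, though, confirm that dopamine raises the signal above untreated neurons, since otherwise there is nothing to block.

I'd check these in order:

- Inhibition may be incomplete. Try 100 to 500 µM Rp-cAMPS for 30 to 45 minutes, keep it present during stimulation, and use 1 to 10 µM freshly made dopamine. With the inhibitor fixed, lower dopamine in three- to fourfold steps, as long as it still gives a clear response alone. A block only at lower doses suggests competition. Rp-8-Br-cAMPS or Rp-8-CPT-cAMPS enters cells more readily but can also be outcompeted.
- The ECL signal may be saturated. Run a twofold dilution series of your existing lysates with short exposures, and normalize to total CREB. Quantify the band near 43 kDa, since many Ser133 antibodies also detect phospho-ATF1 below it.
- Basal phosphorylation may be high. Medium changes and spontaneous firing both activate CREB, so add drugs in small volumes of conditioned medium. If necessary, quiet the cultures with 1 µM TTX for a few hours.
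- Other kinases may be responsible. CaM kinases and the ERK pathway also drive Ser133 phosphorylation, and can contribute by fifteen minutes. Add a five-minute point and test 10 µM U0126, alone and with Rp-cAMPS.

The most informative next experiment is vehicle, dopamine at your usual and lower doses, and 1 to 10 µM forskolin, each with and without inhibitor. Compare inhibitor-treated lanes with inhibitor alone, since it may lower the baseline. Lyse directly in hot SDS buffer with phosphatase inhibitors, and also probe a more specific PKA readout, such as GluA1 phospho-Ser845. If that falls while phospho-CREB holds, the inhibitor works and another pathway is probably maintaining CREB phosphorylation. If neither falls even at low dopamine, PKA is still active, and I'd switch to myristoylated PKI or 10 µM H-89, which don't compete with cAMP, bearing in mind that H-89 also inhibits the CREB kinase MSK1.

A clear increase with forskolin shows that the antibody is reporting phosphorylation, though forskolin may raise cAMP too far for Rp-cAMPS to block. If every lane looks the same even at short exposures, treat a duplicate membrane with lambda phosphatase. The band should disappear, and if it doesn't, send us the images and lot number.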